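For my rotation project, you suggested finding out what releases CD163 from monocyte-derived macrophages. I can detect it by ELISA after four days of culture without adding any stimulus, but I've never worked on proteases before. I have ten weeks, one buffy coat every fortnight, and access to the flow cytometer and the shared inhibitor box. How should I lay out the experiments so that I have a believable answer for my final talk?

Test ADAM17 first, since it is the established enzyme for stimulated CD163 shedding, with ADAM10 as the main alternative. Use short collections, because over four days receptor can build up behind a partial block and restore release.

Use the first buffy coat to establish the assay. Differentiate for six or seven days in 50 ng/ml M-CSF with fetal bovine serum, as human serum contains soluble CD163. Wash, collect at 2, 4, 8 and 24 hours, and choose the earliest reliably measurable time. Spin some medium at 100,000 g to check for vesicle-bound CD163, freeze spare monocytes, and order two siRNAs per enzyme now.

With the second, compare DMSO, 10 µM marimastat, 1 µM GI254023X (mainly ADAM10) and 3 µM GW280264X (both enzymes), pretreating for 30 minutes. Include E-64d, pepstatin and AEBSF for other classes. An hour of PMA with and without marimastat shows that your inhibitor works on stimulated shedding. Always measure surface CD163 and viability by flow, lifting cells without trypsin.

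Use the third and fourth to repeat the hits and knock down ADAM17, ADAM10 and both, confirming protein loss through to the end of collection. Do the knockdowns even if the drugs show little, because inhibitors like marimastat may miss slow, unstimulated shedding that depends on ADAM17. Keep the fifth for a third knockdown donor. If transfection fails, try the ADAM17-blocking antibody D1(A12).

A believable final slide shows release falling while surface CD163 holds or rises, by two independent methods, in three donors each paired with its own control.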